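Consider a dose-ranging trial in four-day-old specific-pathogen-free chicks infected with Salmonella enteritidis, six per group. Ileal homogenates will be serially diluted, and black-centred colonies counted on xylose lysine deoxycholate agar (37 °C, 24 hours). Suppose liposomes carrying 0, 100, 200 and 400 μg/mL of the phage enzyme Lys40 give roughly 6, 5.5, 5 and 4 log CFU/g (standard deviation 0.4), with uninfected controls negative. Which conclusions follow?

The obvious reading is that Lys40 lowers ileal Salmonella in a dose-dependent way, by roughly threefold, tenfold and a hundredfold relative to empty liposomes. With six chicks per group, the standard error of a difference is about 0.23 log, so the two higher doses have clear effects, while the half-log drop at 100 μg/mL is borderline alone.

This could be undone if many black-centred colonies were other hydrogen sulphide producers, such as Proteus or Citrobacter. They would need to reach roughly ten thousand to a million per gram to distort these counts, yet uninfected chicks gave no such colonies on the same agar. A steady background of lookalikes would also flatten the decline, making the treatment seem weaker.

The counts can therefore be taken as Salmonella, and the obvious reading holds. Because the zero-dose group also received liposomes, the reduction is attributable to adding Lys40. The best dose tested is 400 μg/mL, which cuts the ileal load by about 99%, with no plateau yet apparent, although it does not clear the infection.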